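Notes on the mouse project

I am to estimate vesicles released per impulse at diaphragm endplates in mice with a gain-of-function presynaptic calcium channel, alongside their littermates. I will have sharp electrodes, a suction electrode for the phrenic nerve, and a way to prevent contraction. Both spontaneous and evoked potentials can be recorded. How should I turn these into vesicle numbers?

Any conversion needs something that I can call one unit, and a recording won't announce when several have fused into one signal. Unresolved groups make the count too low. I remember that clustering neural responses tends to underestimate how many task variables they encode, probably partly because related variables merge. That is only a shared logic, but it tells me where to look.

My obvious unit is the mini. If these terminals spontaneously release vesicles together, I would overstate the quantum and could miss increased release in the mutants.

At hyperexcitable fly junctions, minis can remain enlarged, probably for that reason, even after tetrodotoxin or calcium removal eliminates the giants. For mice this is just a suspicion, but I shouldn't rely on blockers to settle it.

I'll lower calcium for each genotype separately until about 80% of stimuli fail, keeping the nerve stimulus well above threshold. With about 100 successes, I'll take the first evoked peak above the failures as the quantum. If the mean mini matches it, either will serve. If minis are larger, I'll divide by the peak, correcting the full response for nonlinear summation.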